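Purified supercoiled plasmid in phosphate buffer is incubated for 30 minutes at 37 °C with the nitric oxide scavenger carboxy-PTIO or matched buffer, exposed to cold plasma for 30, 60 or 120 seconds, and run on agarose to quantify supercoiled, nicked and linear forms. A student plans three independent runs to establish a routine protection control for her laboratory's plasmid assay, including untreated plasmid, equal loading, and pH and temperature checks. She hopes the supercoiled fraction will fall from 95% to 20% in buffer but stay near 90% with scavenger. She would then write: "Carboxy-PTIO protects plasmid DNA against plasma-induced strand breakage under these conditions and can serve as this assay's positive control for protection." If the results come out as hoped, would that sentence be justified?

If carboxy-PTIO protects the plasmid, the supercoiled band should fade with exposure in buffer and persist with scavenger, just as she hopes. So could she get that gel with the DNA broken just as badly?

The compound would have to make broken plasmid look supercoiled. But one nick releases the supercoiling, and nothing in this purified system can reseal and rewind it. Could damaged DNA be disappearing and inflating the fraction? Turning 20% into 90% that way means losing nearly four fifths of the DNA, which would be obvious with equal loading beside untreated plasmid.

Perhaps the buffer samples suffer from something else, then. But both arms get the same incubation, she's checking pH and temperature, and the untreated plasmid shows the starting condition. A fluctuating plasma source is hardly going to favour the scavenger by seventy percentage points across three independent runs, either.

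The tempting objection is specificity. Carboxy-PTIO can react with radicals other than nitric oxide, and like many organic solutes it could soak up hydroxyl radicals. So protection wouldn't show that nitric oxide causes the breaks. But her sentence doesn't say that. It says the compound protects under these conditions, which is true whichever species it intercepts, and a positive control for protection only needs to protect reproducibly.

It does generate nitrogen dioxide from nitric oxide, so might it cause damage of its own? Any substantial strand breakage would have pulled the supercoiled fraction well below 90%. Base damage could go unseen on this gel, but she's claiming only protection against breaks, and that's what the gel measures.

So yes, if the results come out as hoped, the sentence is justified as written. She should go ahead as planned.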